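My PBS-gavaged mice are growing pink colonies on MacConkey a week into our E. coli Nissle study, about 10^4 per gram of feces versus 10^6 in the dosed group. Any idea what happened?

My best bet is that these are the mice's own coliforms, since plain MacConkey doesn't distinguish Nissle from other lactose fermenters. In order of likelihood:

1. Resident E. coli, Klebsiella or Enterobacter can easily reach 10^4 per gram. They would inflate your dosed counts too, so switch to a strain-specific readout.
2. Nissle may have spread through gavage needles, gloves or bedding, and this becomes the favorite if baseline plates were clean or your agar contains a selective antibiotic. Use separate cages and equipment, and handle controls first.
3. Carryover may have occurred during homogenizing or dilution. Plate your gavage PBS, diluent and a processing blank, and replace anything that grows.

The quickest test is colony PCR for Nissle's cryptic plasmids, pMUT1 and pMUT2, using published primers. Run about ten colonies per control cage, with your stock as the positive control, and include some from dosed mice. If they are negative, your controls are fine and you can carry on. If they are positive, repeat on fresh pellets with clean reagents. A second positive means those cages are colonized and need replacing as controls.

Next time, plate pellets before dosing and use an antibiotic-marked Nissle, checking that baseline feces give no growth on that antibiotic. Strain-specific qPCR is the fallback, and it will work on any pellets you have frozen.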